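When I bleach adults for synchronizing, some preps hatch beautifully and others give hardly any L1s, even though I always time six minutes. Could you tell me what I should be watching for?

Watch the worms and stop when they break open. You are most likely overbleaching some preps, because bleach strength and pellet size change how much damage six minutes does.

1. Start with well-fed adults full of eggs, wash off the bacteria, and keep the pellet to about 100 µl.
2. Mix fresh solution each time: 1 ml of 5 to 6% bleach, 0.5 ml of 5 M NaOH and 3.5 ml of worms in water. Use plain bleach, and less if yours is stronger.
3. Shake often and check under the dissecting scope every 30 seconds from three minutes. Stop when most adults have split and some fragments remain.
4. Immediately fill to 15 ml with M9 and spin for 30 to 60 seconds at about 1,000 g, since bleaching continues in the centrifuge. Wash at least three times.
5. Hatch overnight at 20°C, rocking with plenty of air space, at no more than about five eggs per microliter.

To diagnose a bad prep, count a drop of eggs and put it on a plate. Few eggs means too few gravid adults or a lost pellet. Many eggs that never hatch suggests bleach damage, while hatching only on the plate points to residual bleach or poor aeration in the tube. For small experiments, a two-hour egg lay avoids bleach altogether.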